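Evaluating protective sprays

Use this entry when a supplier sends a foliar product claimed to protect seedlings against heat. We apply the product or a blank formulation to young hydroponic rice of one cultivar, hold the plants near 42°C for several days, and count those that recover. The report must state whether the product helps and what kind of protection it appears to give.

1. **Test product and blank at both 65% and near-saturated humidity.** This choice matters most. Days of heat can kill by drying the shoots even while roots are immersed, so at one humidity a spray that slows water loss looks like one that protects cells. Expect blanks to fare better in humid air despite reduced evaporative cooling.

2. **Record the drying demand.** Vapor pressure deficit in kPa equals 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C. Holding 65% while warming from 28°C to 42°C more than doubles it.

3. **Pilot exposures of three and four days.** Protection is invisible if everything lives or dies. Replenish solution daily so that supply never runs short.

4. **Run three independent experiments.** Use about 50 seedlings per group, and allow ten days of recovery so that regrowth distinguishes injured plants from dead ones.

5. **Follow leaf water for at least 36 hours.** Differences may take a day to emerge. Weigh leaves from spare plants fresh, after overnight soaking, and after drying, blotting off surface moisture first. Relative water content is 100 × (fresh − dry)/(turgid − dry). Measure stomatal conductance and density to help explain differences.

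6. **Log leaf and solution temperatures.** If the drier treatment is no hotter but causes more water loss and death, dehydration probably outweighs cooling.

7. **Compare the product's benefit between humidities.** A benefit that shrinks near saturation points to water conservation. One that remains suggests other protection, so examine heat shock protein induction during the first 30 minutes.

8. **State the limits.** This reasoning comes from one japonica cultivar and its mutant, so steps 5 and 6 must confirm it for sprays. Do not extend the verdict to brief shocks, flowering plants or fields, where cooling may matter more.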